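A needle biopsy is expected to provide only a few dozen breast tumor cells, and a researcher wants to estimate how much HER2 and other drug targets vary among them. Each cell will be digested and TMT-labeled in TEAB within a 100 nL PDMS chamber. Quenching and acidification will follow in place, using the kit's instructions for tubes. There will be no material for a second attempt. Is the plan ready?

Measured variation between cells includes any uneven sample loss during preparation.

**Which planned step risks such loss?** The standard hydroxylamine quench does. Followed by formic acid in PDMS, it yields darkened channels and bubbles, which can displace irreplaceable peptides.

**What should replace it?** After labeling, quench the residual TMT with 20 nL of 200 mM Tris for one hour.

**Must the buffer or acid change too?** No, exchanging the quencher prevents both effects. Retain TEAB, and acidify to 5% formic acid when the hour is up.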